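Dear colleague,

A lane that ought to be blank sometimes glows when people image protein-bound RNA on nitrocellulose. It comes from cells whose RNA was never crosslinked to protein, so that RNA should have passed through. Some membranes keep it anyway, by an unknown mechanism. Being retained doesn't prove that a molecule arrived by the intended route.

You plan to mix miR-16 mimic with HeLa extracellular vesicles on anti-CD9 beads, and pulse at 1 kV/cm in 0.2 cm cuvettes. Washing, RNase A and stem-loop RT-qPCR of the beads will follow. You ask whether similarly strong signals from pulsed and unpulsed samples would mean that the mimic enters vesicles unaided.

You too would be measuring a solid that has bathed in your analyte, and broad surfaces can grip through many slight interactions. Your beads are the membrane, and your unpulsed tube is the uncrosslinked lane. Mimic adsorbs to these beads and partly escapes RNase, so you could claim spontaneous entry while overlooking real electroporation.

Membrane background doesn't always spoil the final analysis, but yours feeds straight into the answer. Please incubate the beads with 25 µg/mL poly(A) RNA for five minutes before adding mimic, and keep it there. The unpulsed signal should drop. Against that lower baseline, compare 1 kV/cm with 3 kV/cm, which means 600 V and is likely to load more.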